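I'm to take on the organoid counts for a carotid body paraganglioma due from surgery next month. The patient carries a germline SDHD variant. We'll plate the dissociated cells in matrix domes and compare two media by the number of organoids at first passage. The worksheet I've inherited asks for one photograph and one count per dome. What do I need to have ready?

That worksheet assumes everything grows in the gel. Organoids can arise outside a dome, as they do in first platings of sporadic adult pheochromocytoma, where the interior cells often condense into a separate cluster. Nobody has established that pattern for a hereditary paraganglioma, so I need to check mine. Otherwise I might rank the media on only part of their growth.

I'll book the microscope for plating day and every week until passage, and scan a few wells from each medium edge to edge at 4×, floor and dome depth included. The first scan gives me the dome outline and the aggregates to exclude. My worksheet needs columns for outside organoids, inside organoids and dense clusters, all under one size cutoff.

Meanwhile, I'll feed gently from clear spots and inspect what I remove.

If growth remains inside throughout, dome images will do for this patient and passage. If any appears outside, I'll compare the media on whole-well counts, then harvest the medium, a floor rinse and the dome, keeping clusters along with organoids.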